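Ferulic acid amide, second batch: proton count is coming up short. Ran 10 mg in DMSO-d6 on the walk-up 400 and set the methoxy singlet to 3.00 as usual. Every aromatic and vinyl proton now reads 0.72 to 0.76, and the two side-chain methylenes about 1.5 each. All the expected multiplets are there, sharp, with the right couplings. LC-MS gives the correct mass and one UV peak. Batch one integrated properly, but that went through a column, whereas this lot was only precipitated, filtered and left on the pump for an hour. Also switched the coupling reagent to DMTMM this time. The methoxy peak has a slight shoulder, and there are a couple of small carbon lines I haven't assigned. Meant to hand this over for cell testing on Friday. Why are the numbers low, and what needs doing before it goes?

Your methoxy reference almost certainly includes an impurity, most likely the DMTMM by-product, dimethoxytriazinone. Its methoxy singlet falls close to yours, it can coprecipitate, and it is easily missed by LC-UV. The column would have removed it from batch one.

Reset a clean vinyl proton to 1.00 and the methoxy region should read about 4.05. That excess, spread over six protons, means roughly 0.18 equivalents, or around 8% by weight for an amide near 300 Da. To confirm, overlay batch one and look for a second methoxy near 55 ppm by carbon or HSQC. Check for N-methylmorpholine signals too, as its salt or leftover DMTMM could also carry through.

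It needs cleaning before Friday. Assuming your amide has no basic group, dissolve it in ethyl acetate and wash two or three times with saturated bicarbonate, then with dilute HCl, water and brine. Avoid hydroxide or carbonate, which can extract your phenol. If the shoulder survives, use the batch one column.

Dry it overnight under vacuum, then repeat the LC-MS and the NMR with a relaxation delay of about 20 seconds. Hand it over when the methoxy reads close to 3.0 against the vinyl and the extra carbon lines are gone, and remake any stocks already prepared from this lot.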